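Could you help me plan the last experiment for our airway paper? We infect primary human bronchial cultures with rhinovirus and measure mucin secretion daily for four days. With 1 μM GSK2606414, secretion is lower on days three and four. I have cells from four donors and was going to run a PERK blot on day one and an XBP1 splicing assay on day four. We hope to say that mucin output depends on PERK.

Spend your cells on daily blots of PERK, phospho-IRE1α and total IRE1α. This compound can partly suppress IRE1α phosphorylation after an initially clean day, as it does at 48 and 72 hours in Zika-infected A549 cells. Support beyond that system is lacking, so let your cultures establish the timing and direction. Your splicing assay could miss the change, because splicing can subside with IRE1α still phosphorylated.

For each donor and day, harvest mock and infected wells with and without compound. Include a loading control and thapsigargin wells with and without compound. Confirm that treatment removes PERK's upper band.

Next, express phospho-IRE1α relative to total as R, and calculate percent inhibition as 100 × (1 − R treated / R vehicle). Test log ratios paired by donor, and check whether total IRE1α has dropped.

Reserve cells for a titration on any affected day, although lowering the dose may weaken both effects together. If so, state that both sensors were affected, and test mucin with an unrelated PERK inhibitor before claiming dependence.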